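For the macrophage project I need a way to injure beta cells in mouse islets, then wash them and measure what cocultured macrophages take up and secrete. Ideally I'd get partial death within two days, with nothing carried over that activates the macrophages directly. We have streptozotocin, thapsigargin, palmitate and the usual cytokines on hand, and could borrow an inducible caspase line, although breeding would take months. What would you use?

I'd use a short streptozotocin pulse. It favours beta cells through GLUT2, though only at the right dose, and decays quickly in medium, so carryover after washing is minimal.

Rest the islets overnight, then try 0.5, 1 and 2 mM for 30 to 60 minutes. Dissolve it in cold citrate buffer at pH 4.5 immediately before use, and treat in low-glucose medium. Wash three times, transfer to a fresh dish, and measure annexin V and a viability dye at 6, 24 and 48 hours, aiming for roughly 30 to 50% death. Higher doses favour necrosis, which changes the macrophage response, so take the lowest that works.

Check which cells die, too. Overnight, 1 mM can be selective while 1.5 mM kills almost the whole islet, and a pulse's window may differ. Using flow cytometry with a beta-cell marker, confirm that living non-beta cells, as a share of all cells including dead and shed ones, stay near vehicle levels.

Add macrophages as death begins, because late washing discards the material you want them to eat. Label the islet cells with a pH-sensitive dye such as pHrodo, and disperse them gently if access is limiting. Include vehicle-treated islets, injured islets alone, and macrophages given the final wash. A cytochalasin D control helps separate binding from uptake.

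Cytokines and palmitate can both activate macrophages directly, and cytokines can also kill non-beta cells. Thapsigargin is lipophilic enough to leach out of washed cells. If you need mainly apoptotic cells quickly, UV irradiation of dispersed islets leaves no drug behind, although it hits every cell type. The caspase line is worth breeding only if your conclusion depends on apoptosis specifically in beta cells.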